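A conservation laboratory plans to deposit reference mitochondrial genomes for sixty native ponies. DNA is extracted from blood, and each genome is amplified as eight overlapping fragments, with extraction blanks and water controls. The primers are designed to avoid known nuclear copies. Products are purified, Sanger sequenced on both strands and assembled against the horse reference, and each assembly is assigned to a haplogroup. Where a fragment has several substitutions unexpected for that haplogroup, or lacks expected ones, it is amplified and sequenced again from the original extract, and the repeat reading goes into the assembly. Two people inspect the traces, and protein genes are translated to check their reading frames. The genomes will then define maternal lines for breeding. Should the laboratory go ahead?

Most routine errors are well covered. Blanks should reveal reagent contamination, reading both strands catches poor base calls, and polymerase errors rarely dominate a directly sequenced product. Building each genome from eight products also allows tube swaps, so it is worth asking what the standard for calling a fragment odd rests on. It rests on the remaining fragments, whose origin nobody rechecks. If a strip of tubes were exchanged between ponies, most of an assembly could come from the wrong animal. The correct fragment would then look unusual and reproduce perfectly, and the laboratory would record a false new maternal line. Clean blanks, good traces and intact reading frames would all be expected, because every piece is real pony mtDNA. Such an exchange may be uncommon, but the present repeat cannot exclude it.

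The work should proceed with both sides of every conflict retested. Alongside the odd fragment, the laboratory should re-amplify majority fragments carrying diagnostic sites, starting from the original extract. If the odd fragment changes to match a confirmed majority, it should be replaced. If the majority changes, the entire genome should be resequenced. If both hold and fit one lineage, the variants can be accepted.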